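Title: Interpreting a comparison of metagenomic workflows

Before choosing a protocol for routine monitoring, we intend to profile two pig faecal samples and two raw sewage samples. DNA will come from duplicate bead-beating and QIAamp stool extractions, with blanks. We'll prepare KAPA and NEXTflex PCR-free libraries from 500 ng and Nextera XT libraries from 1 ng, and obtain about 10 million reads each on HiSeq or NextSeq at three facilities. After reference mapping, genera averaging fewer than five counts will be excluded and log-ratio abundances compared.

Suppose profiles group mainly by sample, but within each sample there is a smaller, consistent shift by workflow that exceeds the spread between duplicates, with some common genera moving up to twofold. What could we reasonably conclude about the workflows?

DNA is first lost when tough cells resist lysis or fragments fail to bind and elute during extraction. These losses can be large, but provided the same extracts feed every library method, they are shared and cannot create a consistent workflow shift. They do mean that all the workflows could agree and still misrepresent the original community.

At library preparation, the 1 ng input might seem a bottleneck or an opening for contamination. However, it represents roughly 200,000 bacterial genomes, so a genus at 1% still contributes about 2,000. Sampling loss cannot move that twofold, and reagent DNA would have to rival the genus's own contribution, which is unlikely for common genera in these materials.

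Selective losses after that point are more plausible. Tagmentation has sequence preferences, PCR underrepresents extremes of GC content, and cleanup and clustering favour certain fragment lengths. Mapping then leaves behind poor reads and organisms without references, while filtering removes rare genera. With a common pipeline and genus set, these effects could reasonably yield twofold relative shifts. Attribution is the limitation, because Nextera XT changes input, fragmentation and amplification together, and platform can be separated from kit or facility only where those factors are crossed.

The reasonable conclusion is that the workflows preserve the main differences between these samples while adding reproducible, genus-specific biases larger than duplicate variation. The comparison does not show which is most accurate, which would require a community of known composition. For routine monitoring, one workflow should be chosen on repeatability, DNA requirement and cost, then held fixed, with shared extracts bridging any change. Otherwise, a switch could mimic or hide a change of about twofold in an affected genus.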